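What does a positive control actually prove? In tracing Listeria, the reference isolate may give a perfect PCR signal for its lineage marker, while other members of the same clone give none. They have lost that one gene, probably through neighbouring mobile elements, and are wrongly dismissed as unrelated. A control vouches for the form that it contains, and variants may behave differently.

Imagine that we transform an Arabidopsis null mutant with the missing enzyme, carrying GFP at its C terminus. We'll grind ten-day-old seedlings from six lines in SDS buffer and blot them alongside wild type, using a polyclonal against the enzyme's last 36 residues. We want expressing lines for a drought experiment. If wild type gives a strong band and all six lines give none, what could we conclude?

Notice that the control holds the original, the samples hold a variant, and our test inspects only the spot where they differ. Lose one local feature, and the whole object goes unreported. Wild type is our reference isolate, the tail is our marker, and the six lines may be the dismissed relatives. We could blame transgene silencing and compost perfectly good plants.

The match isn't exact, because nothing has been deleted here, and the construct would sequence correctly. Yet a serum against a full short tail can stop binding entirely when a tag follows it, however thoroughly you denature. It probably needs the chain to end there. For this plant enzyme that is only a possibility, but it leaves the empty lanes uninterpretable. So probe a replicate blot with anti-GFP or an antibody against a distant region, and look about 27 kDa above the native position. A band specific to the transformed lines means that they express the fusion and the serum misses it. If neither antibody finds one, report expression as unconfirmed.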